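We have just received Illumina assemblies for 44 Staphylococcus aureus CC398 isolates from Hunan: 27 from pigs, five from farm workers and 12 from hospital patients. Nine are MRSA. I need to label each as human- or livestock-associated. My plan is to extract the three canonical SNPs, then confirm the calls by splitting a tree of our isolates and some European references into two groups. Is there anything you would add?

Canonical SNPs and a two-way split are the usual approach, but both only separate the classic livestock lineage from everything else. China has another animal-adapted clade, including pig MRSA, that falls outside that lineage and types as human. Your two checks could agree while undercounting livestock association and falsely suggesting recent human-to-pig spread. I would proceed as follows.

1. Add Chinese animal genomes to your references. This matters most, because they make the regional clade recognisable. Include methicillin-susceptible isolates, which form most of it, along with regional worker and patient genomes and international references.

2. Build a core-genome tree with recombination masked. Use the SNPs only to locate the classic livestock clade.

3. Annotate every clade with host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

4. Assign isolates by supported clade membership. Classic livestock isolates have livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, group with animal isolates and lack a complete immune evasion cluster. Further support comes from tet(L), aac(6')-aph(2'') and erm(B), often on one island, and sometimes from fexA or an SCCmec partly resembling type IX. Human-associated isolates have human SNPs, group with human isolates and generally keep their immune evasion genes, with hospital MRSA typically carrying a truncated type V SCCmec. Leave other placements unresolved.

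5. Derive local markers from farm and hospital collections covering the same period. Keep genes found in at least 70% of both isolates and sequence types in one setting, and under 30% of both in the other. Farm-wide markers may mostly reflect CC9.

6. Check that hosts and gene content agree within each clade. No single gene decides: aac(6')-aph(2''), for example, is also common in hospital ST239 and ST5.

Provisionally expect your pig isolates to type as human. Few Chinese farm CC398 MRSA have been sampled, however, and the classic lineage also occurs there, so let your tree establish the proportions.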